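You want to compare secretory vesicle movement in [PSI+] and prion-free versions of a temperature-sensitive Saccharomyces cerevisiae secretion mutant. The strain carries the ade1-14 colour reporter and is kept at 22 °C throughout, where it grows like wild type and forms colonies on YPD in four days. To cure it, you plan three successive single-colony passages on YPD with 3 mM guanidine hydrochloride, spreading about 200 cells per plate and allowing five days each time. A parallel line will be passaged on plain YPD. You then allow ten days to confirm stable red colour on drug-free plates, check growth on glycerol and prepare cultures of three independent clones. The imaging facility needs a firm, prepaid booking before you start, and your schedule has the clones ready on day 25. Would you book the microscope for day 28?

Guanidine cures [PSI+] by inhibiting Hsp104, so that prion seeds stop multiplying and are diluted as cells divide. A full-sized colony represents twenty or more generations at 22 °C just as at 30 °C, so three passages should be ample. Red colour on drug-free plates will report curing, the glycerol test will catch the petites that guanidine can induce, and the parallel line controls for passaging. I have little quarrel with the method.

The dates are less secure. Three five-day passages plus ten days make 25, leaving three spare. But the five-day allowance rests on four-day growth on plain YPD, and I have no figure for this strain on guanidine. Although 3 mM is routine for healthy yeast, this mutant has a compromised secretion protein. Normal growth at 22 °C shows that the protein works well enough there, without showing how much reserve it has under a drug that inhibits a chaperone and imposes other stresses. Growth could slow markedly, or only a few of the 200 cells might form colonies.

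What would that do to the booking? Any delay is paid three times. Six days per passage uses all the slack, and seven puts the clones at day 31. Keeping to schedule by picking the few early colonies would risk selecting suppressors or drug-tolerant variants, which could differ in the very vesicle traffic I want to compare. Warming the plates is no remedy for a temperature-sensitive strain, and shortening the confirmation would mean imaging clones I could not trust.

The strain may well grow acceptably, but I cannot put good odds on that from drug-free growth alone. A trial costs a few plates and about a week, whereas a wrong guess forfeits the fee.

I would not book day 28 yet. I would first spread equal numbers of cells on YPD with and without guanidine at 22 °C, compare colony counts and the time to pickable size, and then book from the measured passage time.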